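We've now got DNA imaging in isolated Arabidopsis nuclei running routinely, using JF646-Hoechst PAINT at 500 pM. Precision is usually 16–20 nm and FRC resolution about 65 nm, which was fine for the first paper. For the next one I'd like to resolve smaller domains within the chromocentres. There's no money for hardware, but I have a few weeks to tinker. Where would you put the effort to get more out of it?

I'd put the effort into photons per event and background first. At 16 to 20 nm precision, localisation error alone blurs features by about 40 to 47 nm, so longer movies can only take you so far. Reaching 10 to 12 nm precision and an FRC of 40 to 50 nm is a reasonable target.

Spend the first week on acquisition. Chromocentres are so dense that 500 pM may give overlapping events there even when the rest of the nucleus looks fine, so compare 100, 250 and 500 pM. Measure event duration, match the exposure to it, and raise the power until photons per event plateau. Narrow the illuminated field, retune the HILO angle, and choose chromocentres near the coverslip to reduce haze and aberration.

Next, try the buffer, which is cheap to vary and can change both brightness and binding time. If your nuclei are fixed, start with fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, adjusted to pH 8.0 after adding the MEA. JF646-Hoechst is brighter in this than in PBS in fixed bacteria, and the thiol doesn't shorten its events. That may not carry over to plant nuclei, so compare it with your current buffer, PBS and 150 mM Tris at pH 8 on the same nuclei, washing three times between them. Then test an oxygen scavenger such as PCA/PCD with 1 to 2 mM Trolox in a sealed chamber. Scavenging doesn't help every dye, so judge by photons per event and usable events per minute. Check that chromocentre size stays the same, since salt can alter lightly fixed chromatin.

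Then record two to four times longer with the best conditions, using gold fiducials to keep residual drift below 5 nm. Link consecutive detections and reject broad, out-of-focus fits. You can try those two steps on existing data today. Calculate FRC within chromocentres after linking, because repeated detections flatter it. If it keeps improving as you add frames, record longer, and if it plateaus, return to precision and drift.

If small domains still merge, they are probably superimposed in depth. Cryosections of 100 to 200 nm would be my fallback if you can borrow the equipment. Before trusting any new domain, check that it appears in both halves of the movie and at two probe concentrations, remembering that Hoechst favours AT-rich DNA.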